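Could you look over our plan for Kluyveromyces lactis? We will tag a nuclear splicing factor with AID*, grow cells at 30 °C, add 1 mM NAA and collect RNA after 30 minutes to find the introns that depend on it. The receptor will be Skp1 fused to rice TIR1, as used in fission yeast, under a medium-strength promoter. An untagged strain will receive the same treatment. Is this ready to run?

Most people would ask whether auxin itself disturbs splicing, but your treated, untagged strain covers that.

I am more concerned that your schedule relies on an enhancement developed in a different organism. A modification can have a convincing rationale and work well in its original host, yet make performance worse in the next. If the timetable assumes the benefit, a tool that has not finished acting looks like a treatment with no effect.

Your borrowed enhancement is the Skp1 fusion. If it acts slowly in K. lactis, much of the splicing factor will remain at 30 minutes, and you will score dependent introns as independent.

There is a specific reason to suspect this. Although tethering Skp1 ought to help the ligase assemble, in Saccharomyces cerevisiae it can weaken degradation. At moderate expression, a nuclear reporter clears in about 20 minutes with plain TIR1 and about two hours with the fusion. Plain TIR1 also removes roughly 30% of the reporter without auxin, whereas the fusion preserves it. The cause is unknown, so K. lactis could follow either yeast.

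Before collecting RNA, put your tagged factor into strains with plain TIR1, the fusion and no receptor, using one promoter for both receptors. Measure the protein before NAA, every five minutes for half an hour, and then at intervals to three hours. Calculate leak as one minus the ratio of uninduced signal with receptor to that without. Keep the least leaky receptor that clears the factor before your harvest, and move the harvest if neither does.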